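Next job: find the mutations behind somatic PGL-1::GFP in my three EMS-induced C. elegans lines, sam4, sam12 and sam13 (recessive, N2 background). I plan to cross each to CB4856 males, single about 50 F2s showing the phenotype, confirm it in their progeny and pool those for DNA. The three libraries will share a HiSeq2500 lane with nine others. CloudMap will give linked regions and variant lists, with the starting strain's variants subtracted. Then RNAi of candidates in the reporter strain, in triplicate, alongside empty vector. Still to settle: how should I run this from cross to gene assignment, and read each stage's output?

Following the chromosomes into your pools, you select for more than the mutation. Every scorable F2 must also inherit the reporter, which, assuming it is integrated, sits in N2 DNA. Hawaiian allele frequency there will fall to about one third, or towards zero if you favour bright or true-breeding reporter animals. The peel-1/zeel-1 incompatibility also favours N2 on the left of chromosome I. Both can resemble linkage in all three lines, and subtracting parental variants won't remove them.

Thin coverage could lose the causal variant later. A lane split twelve ways gives roughly 25 to 40X with paired 100-base reads, which is ample for a homozygous mutation, but under 10X is possible with short single reads. Choose paired reads and inspect gaps within each interval.

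Cross to CB4856, let verified cross-progeny F1s self, single affected F2s and pool confirmed families evenly. Expect about 3/16 of F2s to score if the reporter is unlinked and visible in one copy, or fewer with maternal rescue. Locate the reporter, ideally also sequencing a pool selected only for GFP. Then look for each line's additional region where Hawaiian frequency approaches zero, treating shared troughs as background unless complementation supports a shared gene. Within it, prioritize nearly fixed, damaging EMS changes and check for deletions. Somatic GFP after RNAi, absent with empty vector, supports a candidate, but a negative does not exclude it. Assign the gene by rescue or failure to complement an independent allele.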